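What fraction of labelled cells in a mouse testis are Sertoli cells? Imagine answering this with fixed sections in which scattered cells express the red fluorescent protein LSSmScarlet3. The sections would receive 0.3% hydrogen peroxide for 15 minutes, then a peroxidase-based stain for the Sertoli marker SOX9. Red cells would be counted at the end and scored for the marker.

Most people would simply divide double-positive cells by red cells. But final brightness equals starting brightness times the fraction retained, and only cells above background get counted. For purified LSSmScarlet3 in solution, this peroxide treatment takes that fraction to essentially zero. Its value in fixed tissue is not established, and substantial loss would hide dim cells first.

So measure it. Image two spare sections, give one peroxide and one buffer, wash, and reimage identically. Compare background-subtracted after/before ratios and cell counts. If peroxide lowers either, first try peroxide-free immunofluorescence, or photograph the reporter before blocking.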